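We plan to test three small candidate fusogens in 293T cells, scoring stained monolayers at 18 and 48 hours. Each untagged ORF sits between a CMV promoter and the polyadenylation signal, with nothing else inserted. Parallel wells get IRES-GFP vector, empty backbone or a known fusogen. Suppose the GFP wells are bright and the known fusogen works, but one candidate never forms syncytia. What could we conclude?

The working positive control would dispose of the usual objection, that these cells cannot fuse.

A blank from a possibly weak protein, with a reporter vouching for delivery, does resemble a known trap. IRES-GFP can conceal weak fusion activity despite green cells. Whatever the unknown mechanism, though, that problem concerns a cassette sharing the candidate's transcript. Yours is in different wells, and each candidate is already untagged and expressed alone.

That is the right format for an activity call, so there is nothing to reclone. Report no detectable fusion under these conditions, giving the cell line and times, and proceed to examine expression and surface delivery.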